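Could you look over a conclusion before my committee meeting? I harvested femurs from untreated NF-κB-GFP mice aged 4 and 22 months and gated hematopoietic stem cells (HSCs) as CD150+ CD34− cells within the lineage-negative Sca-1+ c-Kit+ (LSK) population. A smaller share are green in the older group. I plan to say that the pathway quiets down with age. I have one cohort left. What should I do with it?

Use it to measure signaling directly, because your result can also occur when activity rises. The reporter may miss low chronic activity, while highly activated old cells may differentiate and stop counting as HSCs.

1. Give fresh cells priority. Assay phospho-p65 (Ser536) in pooled LSK cells, and Il6 mRNA, surface IL-6R and surface TLR4 in HSCs. Keep your conclusion only if these decrease too.
2. Reopen your files and score CD34+ LSK progenitors separately. An age-related drop restricted to HSCs fits selective exit.
3. Incubate paired LSK aliquots for eight hours, one untreated and one with LPS (200 ng/ml) and Pam3CSK4 (1 µg/ml). Weak induction in old cells suggests silencing or impaired signaling.
4. For each age, plate 500 GFP+ and 500 GFP− HSCs separately in methylcellulose. Replate 5,000 cells on day twelve. The deficit is 1 − (GFP+ secondary colonies / GFP− secondary colonies).

If old cells have higher endogenous activity, normal induction and a larger deficit, tell your committee that activated HSCs may be leaving the compartment. Confirming this takes fate tracing.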